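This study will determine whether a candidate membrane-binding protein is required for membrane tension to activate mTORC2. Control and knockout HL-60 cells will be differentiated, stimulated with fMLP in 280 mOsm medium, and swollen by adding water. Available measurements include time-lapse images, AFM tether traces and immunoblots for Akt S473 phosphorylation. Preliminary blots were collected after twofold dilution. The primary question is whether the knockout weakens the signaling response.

**Prerequisite.** Signaling will be interpreted only at a dose shown to raise tension. Stimulated HL-60 cells can buffer a fall to 140 mOsm, so the preliminary blots may lack the intended stimulus. Higher tension and loss of polarity are expected at 70 mOsm. Because the evidence is limited and inconsistent between laboratories, the analyst will check the response in both lines.

**Dose series.** Targets will be 140, 110, 90 and 70 mOsm at constant fMLP. Added water will equal V(C₀/C − 1), for initial volume V, initial osmolarity C₀ and target C. Images will be reviewed first, with retained leading edges flagged as probable buffering.

**Force data.** Each cell will be probed before and approximately five minutes after dilution. Concanavalin A-coated cantilevers will make contact at 100 pN for 5–10 seconds, retract 10 µm and remain stationary. The breakage step defines F. Multiple-step traces will be excluded as multiple tethers, and lifetimes above 15 seconds will be excluded because of actin polymerization.

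**Dose selection.** Apparent tension will be T = F²/(8π²B), with bending rigidity B assumed constant at 2.7 × 10⁻¹⁹ J. The working dose will be the mildest that reproducibly elevates within-cell force in both lines. WAVE2 displacement and increased Akt phosphorylation in control cells will provide supporting evidence. Unchanged force will not be taken to exclude small or transient increases.

**Genotype comparison.** The ratio of phosphorylated to total Akt will be tested for a genotype-by-treatment interaction across independent differentiations. Tension will be reported both before and after the shock, since lines that start apart can converge at 70 mOsm.

**Confirmation.** Severe dilution affects more than tension. We will therefore conclude that the protein is required only if the defect also appears under 40% radial stretch, with cells plated on pre-stretched substrates as the reference.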